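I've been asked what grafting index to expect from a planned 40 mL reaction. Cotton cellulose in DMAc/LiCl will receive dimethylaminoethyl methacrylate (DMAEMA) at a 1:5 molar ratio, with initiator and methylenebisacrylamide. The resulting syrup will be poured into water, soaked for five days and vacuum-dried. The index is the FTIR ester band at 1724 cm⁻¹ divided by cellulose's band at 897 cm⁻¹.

Uneven sample loading is the usual FTIR worry, but dividing two bands from one spectrum largely cancels it.

What bothers me is that everything left after washing will be called product. Whatever else survives a cleanup gets added to the target's account, however repeatable the measurement. I remember that when drugs are extracted from very salty plasma mixtures into detergent, a watery layer can lie beneath the detergent, stay behind on decanting and be counted as extract.

What stays behind here? Methylenebisacrylamide is a crosslinker, so even a syrup can be full of PDMAEMA microgel. Water will regenerate cellulose around those particles, soaking won't dissolve them, and their esters will absorb just as grafted ones do. I expect a handsome index that mostly reflects microgel. For this chemistry it can be ten to twenty times the soluble fraction's value, though I can't use that as a correction factor.

The particles are around 30 µm wide, so I can remove them provided that I do it before adding water. I'll dilute 10 mL to 50 mL with DMAc/LiCl, spin at 1,450 × g for ten minutes and filter the supernatant through a 10–16 µm frit. The filtrate will go into 500 mL of water for soaking and drying as planned. An unseparated portion will show me my own bias, but the index I report will be the filtrate's.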